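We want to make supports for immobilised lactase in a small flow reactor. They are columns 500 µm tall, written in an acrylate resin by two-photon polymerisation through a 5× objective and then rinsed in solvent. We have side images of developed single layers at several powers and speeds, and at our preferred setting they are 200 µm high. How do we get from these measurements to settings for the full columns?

A single layer's measured height arises from two events. First, a weakly focused beam cures an elongated volume, with exposure falling away above and below the focus. Then solvent removes whatever is too poorly cured to remain. The surviving height h says how much material stayed, without saying how much can form a sound joint.

Geometry gives N layers at spacing s a height of (N − 1)s + h, with overlap whenever s < h. Now suppose only a central thickness c is strongly crosslinked. A sound stack requires roughly s ≤ c. Between c and h, layers meet through weak margins and may shrink, twist or wash away.

This picture is inferred, but the practical gap can be about fivefold. Extra power can add height without adding integrity, and slower scanning should not be expected to close the gap. Since h does not reveal c, the limit must come from stacks:

1. Select powers and speeds at which single layers survive rinsing.
2. Write 100 × 100 × 500 µm blocks, varying spacing against power at several speeds. Keep the reactor's line spacing and surface treatment.
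3. Reach below a tenth of the single-layer estimate. Here, try 10–120 µm in 10 µm steps.
4. Develop the blocks as you will the columns and image them from the side. Record survival and shape, and plot measured height divided by design height against s.
5. Reduce s if blocks are short, distorted or absent. Suspect overcuring if they are intact but too tall.
6. Take the largest s that reliably gives sound blocks with a ratio near one. Then shorten the job by raising speed, staying within surviving exposures.
7. Compare real columns before and after development.

A fivefold gap would put your limit near 40 µm. That factor comes from just one resin and objective, so it only suggests where to look. Repeat the procedure whenever resin, developer or optics change.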